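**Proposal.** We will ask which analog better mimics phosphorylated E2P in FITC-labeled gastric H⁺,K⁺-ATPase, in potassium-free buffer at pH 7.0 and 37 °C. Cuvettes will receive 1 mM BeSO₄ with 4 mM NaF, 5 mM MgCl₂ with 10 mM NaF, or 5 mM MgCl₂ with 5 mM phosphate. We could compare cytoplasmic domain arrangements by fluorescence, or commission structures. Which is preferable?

**Review.** I checked whether these treatments might disturb the readout and thereby mimic a change in the pump. Sucrose does this in neurons, raising the recording resistance so that vesicle refilling looks incomplete. The corresponding hazard here is strong, apparently nonspecific FITC quenching, which imitates a new conformation and slips past unlabeled and fluoride-free controls. However, that arises with aluminum fluoride, whose state needs another method. Your three mixtures contain no aluminum, and are established for this enzyme and dye under these conditions.

Use fluorescence as proposed. Record to a plateau, allowing about nine minutes for magnesium fluoride, and calculate percentage changes corrected for dilution and drift. Expect roughly +7% for beryllium fluoride and −8% for magnesium fluoride, against +8% for phosphate.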